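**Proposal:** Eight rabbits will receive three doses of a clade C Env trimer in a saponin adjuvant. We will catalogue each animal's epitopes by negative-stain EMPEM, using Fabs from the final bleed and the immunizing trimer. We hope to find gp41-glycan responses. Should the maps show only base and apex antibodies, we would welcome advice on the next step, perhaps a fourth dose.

**Review:** The fallback assumes that whatever one detection reagent fails to display was never made. Yet when many binders are offered a single target, the strongest responses probably crowd the weaker ones out of view. Your immunizing trimer accommodates every strain-specific antibody, so the catalogue may come out short, and you could spend weeks boosting for a response that is already there.

Before dosing again, remap the same bleed. A related heterologous trimer can expose antibodies missed on the matched one, especially against conserved gp41 sites. Choose a stable, native-like trimer that retains your glycan sites and binds the sera in ELISA. About 85% amino acid similarity can work, though the optimum is unknown. Prepare separate complexes for all eight rabbits under identical conditions. Keep the matched maps, since the new probe may lose apex responses, and treat the union as each animal's minimum repertoire.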